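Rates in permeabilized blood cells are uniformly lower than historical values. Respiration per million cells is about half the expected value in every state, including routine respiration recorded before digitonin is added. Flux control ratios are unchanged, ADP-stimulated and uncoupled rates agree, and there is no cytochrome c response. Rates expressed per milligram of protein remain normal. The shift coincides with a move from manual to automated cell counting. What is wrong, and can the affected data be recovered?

The automated counter is almost certainly reporting about twice as many cells as your manual method did, so you are loading half as many as before. Normal rates per milligram of protein, unchanged ratios and a deficit that precedes digitonin all point to healthy mitochondria and a changed denominator.

With a factor so close to two, check the dilution setting first. Many counters already allow for a 1:1 mix with trypan blue, and correcting for it again doubles the result. Otherwise, the counter is probably including red cells, platelet clumps or debris. Inspect its images and tighten the size gate or, better, count nucleated cells with acridine orange and propidium iodide. Also confirm that you haven't switched from live to total counts.

To tell these apart, count about ten preparations by both methods, including a manual nuclear count in Türk's solution. A constant ratio of two suggests arithmetic, whereas a ratio that varies with sample purity suggests misidentified particles. Check the old manual calculation too, since an omitted dilution factor would mean that the historical rates were too high.

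The data are largely recoverable. Flux control ratios and rates per milligram stand as they are, provided protein was measured on the suspension you loaded. If the counting bias is constant, multiply each affected rate per million cells by the ratio of automated to manual counts, and report the correction. If it varies, reanalyze any saved counter images or use the protein-normalized results. Avoid a blanket correction in that case, because contamination can differ between donors and study groups.

Review the smallest signals, particularly leak and residual respiration, since instrumental background matters more at half the cell density. When you restore the intended loading, recheck the digitonin dose, as each cell will receive half as much as in the recent runs. Freezing a washed aliquot of every preparation for protein or DNA will give you an independent denominator in future.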